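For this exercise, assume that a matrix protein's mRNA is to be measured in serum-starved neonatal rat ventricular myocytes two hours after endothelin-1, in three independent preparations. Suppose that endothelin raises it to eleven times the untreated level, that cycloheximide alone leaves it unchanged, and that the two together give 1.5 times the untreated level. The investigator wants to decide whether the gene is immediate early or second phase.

Question 1. When does a two-hour sample mislead?

It misleads when apparent resistance conceals earlier inhibition. In these myocytes, cycloheximide partly inhibits some transcripts at 1 h but leaves no clear difference at 2 h.

Question 2. Does that apply here?

No. Whatever makes those transcripts catch up, this one has not caught up. Its inhibition is plainly visible, at 100 × (11 − 1.5) / (11 − 1), or 95%.

Question 3. What should the investigator conclude?

Inhibition exceeds 80% with no drug-only effect, so the investigator should report a second phase gene from this harvest.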